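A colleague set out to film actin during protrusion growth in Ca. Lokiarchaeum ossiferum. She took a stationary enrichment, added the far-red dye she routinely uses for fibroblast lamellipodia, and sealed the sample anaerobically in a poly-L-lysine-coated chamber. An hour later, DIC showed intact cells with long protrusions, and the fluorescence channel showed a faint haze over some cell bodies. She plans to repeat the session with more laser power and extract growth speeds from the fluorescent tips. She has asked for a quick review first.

Faint images like these arise when a probe developed for eukaryotes meets an archaeon with divergent actin. Even close chemical relatives behave differently. FastAct_X and SiR-actin barely mark this species, yet original FastAct reveals cell bodies and moving protrusions. Different affinity is a plausible but untested explanation. She should check her tube before touching the laser, then repeat the work as follows.

1. Obtain SPY650-FastAct, making sure the name has no X suffix. This is the change that matters most.
2. Choose a late exponential or stationary culture exceeding a million target cells per millilitre and 20% relative abundance. Reserve some unstained.
3. Dilute the stock 1:1,000 straight into the rest, then load and seal anaerobically. Omit the poly-L-lysine, which slows protrusions and migration.
4. Wait at least three hours. These are working conditions rather than proven optima, but her one-hour incubation is unvalidated.
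5. Image under anoxic gas near 22 °C, exciting at 640 nm every 10–30 seconds. Use 50 ms LED exposures or the lowest confocal power that shows protrusions.
6. Film the reserved cells by DIC under matching conditions. Align all movies on the cell body, draw kymographs along protrusions, and divide length change by elapsed time.
7. Confirm that unstained cells and bacterial partners are dark. In separate aliquots, swinholide A should halt growth and migration at about 50 ng/ml, and reduce fluorescence without erasing it at 100–250 ng/ml. Cytochalasin B does little here and is a poor substitute.

Her plan for the speeds also needs changing. Even with the right dye, fluorescent tips grow at something like half their normal pace. She should use fluorescence to show where actin lies and quote native rates from the unstained movies. Evidence for the exact slowdown is slim, so she should also report her own stained-to-unstained ratio.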